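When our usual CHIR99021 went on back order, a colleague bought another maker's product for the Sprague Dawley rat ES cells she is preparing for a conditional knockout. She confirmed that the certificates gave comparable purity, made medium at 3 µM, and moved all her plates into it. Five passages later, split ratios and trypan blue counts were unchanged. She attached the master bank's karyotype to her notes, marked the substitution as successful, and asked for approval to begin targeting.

Approval should wait, because the attached karyotype predates the substitution. Some CHIR99021 can leave rat ES cells with twice the aneuploidy, or more, after only about three passages, with no warning from certificates, split ratios or viability. The evidence is too sparse to condemn this particular maker, but her checks could not have detected the problem.

The main error was exposing every plate. She should set those cultures aside, obtain some original inhibitor, and divide a master vial between media differing only in that ingredient. After three or more two-day passages, about 55 G-banded metaphases from each should be scored blind.

The loss of euploidy is p_old − p_new, with a 95% margin near 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], for euploid fractions p and metaphase counts n. She may switch if euploidy meets our injection threshold and the interval rules out an unacceptable loss. An ambiguous result needs more spreads.

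If the product fails, she must restart from unexposed cells, since restoring the original medium will not restore lost chromosomes. Either way, she should log supplier and lot and karyotype before injection.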